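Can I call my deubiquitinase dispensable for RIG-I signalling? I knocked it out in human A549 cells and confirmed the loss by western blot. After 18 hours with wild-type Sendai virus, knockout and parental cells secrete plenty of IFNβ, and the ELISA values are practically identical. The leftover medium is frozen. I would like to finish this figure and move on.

Try other stimuli and readouts before making that claim. Wild-type Sendai can induce strong, equal interferon even when a partial contributor is missing.

Most importantly, run it beside established strains lacking the interferon antagonist C or V, matching dose and time. Add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which brings no viral proteins.

Meanwhile, thaw that medium and measure IL-6, since NF-κB can fail while interferon holds up. Confirm any drop through IκBα transcripts. Check IRF7 phosphorylation and early IFNα as well as IRF3, which can dimerise normally in a defective cell. If something differs, restore your enzyme and repeat the stimulus that exposed it.

Rescuable defects with several stimuli support a contribution. Normal responses throughout support dispensability in A549 cells, although redundancy remains possible. This masking is known from limited work on TRAF6 in mouse fibroblasts, so only the comparison will tell you whether it affects your line. For now, write that IFNβ was unchanged with this virus, dose and time.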